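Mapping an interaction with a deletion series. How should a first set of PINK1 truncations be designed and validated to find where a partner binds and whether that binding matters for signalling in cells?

Cut at structural boundaries, map binding first, then test function with point mutations in full-length PINK1, since most large deletions disrupt targeting or activation anyway.

1. For human PINK1, start with full length, 1–110 (targeting and transmembrane regions), 1–155, 111–581, 156–581 (lacking the N-terminal extension) and 111–513 (lacking the C-terminal extension). Tag the C-terminus to preserve import. The two extensions pack together, so losing either may block activation and affect binding indirectly.

2. Express them in PINK1 knockout cells and check abundance, solubility and localization. Fragments lacking the targeting region may never meet a mitochondrial partner, so test those by pulldown from lysate too.

3. Run reciprocal co-immunoprecipitations with and without 10 µM CCCP for three hours, including a tag-only control. Use 1% digitonin for membrane complexes. Trust a fragment that retains binding more than one that loses it.

4. Mutate conserved surface residues in that region, guided by an AlphaFold model of the complex.

5. Rescue at near-endogenous levels alongside wild type, empty vector and kinase-dead D384A, measuring phospho-Ser65 ubiquitin and Parkin recruitment over time. To test signalling without the N-terminus, keep everything from Ile111 onward and add the HSP60 presequence. An outer membrane anchor bypasses the TOM complex and can leave PINK1 inactive. This varies between systems, so check any fusion for phospho-ubiquitin first.

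The persuasive mutant loses binding and signalling but still accumulates on depolarized mitochondria, and depleting the partner should mimic it. If the fragments are insoluble, go straight to surface mutations.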